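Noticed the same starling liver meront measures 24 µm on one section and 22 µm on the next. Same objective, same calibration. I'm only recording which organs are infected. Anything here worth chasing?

No, that's normal. Adjacent sections cut the same meront at different levels, so a 2 µm difference is expected. Record the liver as infected and carry on.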